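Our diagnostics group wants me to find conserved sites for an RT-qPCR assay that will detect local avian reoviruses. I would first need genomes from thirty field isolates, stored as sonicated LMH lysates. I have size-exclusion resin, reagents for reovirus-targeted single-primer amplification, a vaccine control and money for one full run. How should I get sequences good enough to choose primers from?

Most people would validate on the vaccine strain and pool everything. But field lysates can yield just a few percent viral reads even when the control excels, and assembly gaps would hide primer mismatches from me.

I'll remove chicken rRNA with probes and RNase H, followed by DNase and bead cleanup, before reverse transcription. That usually makes most reads viral in these lysates. I'll reserve some money for a field-isolate pilot to set the pooling, and choose primer sites only from assemblies with all ten segments, totaling about 23.5 kb.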